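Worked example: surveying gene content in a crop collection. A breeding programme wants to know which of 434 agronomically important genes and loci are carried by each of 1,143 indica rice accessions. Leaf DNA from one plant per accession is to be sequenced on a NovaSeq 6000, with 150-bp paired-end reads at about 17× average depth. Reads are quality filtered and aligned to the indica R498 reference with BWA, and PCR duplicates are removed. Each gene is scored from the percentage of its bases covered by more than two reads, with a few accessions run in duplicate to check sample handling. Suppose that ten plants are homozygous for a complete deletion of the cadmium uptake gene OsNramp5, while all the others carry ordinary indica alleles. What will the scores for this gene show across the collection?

Calling gene presence from coverage works best for single-copy sequence in homozygous material closely related to the reference. Inbred indica rice aligned to R498 fits those requirements, and OsNramp5 is an ordinary nuclear gene.

A present gene could appear absent through poor sampling or mapping. At 17×, however, random sampling leaves only roughly one base in 100,000 with two or fewer reads. Real coverage is less even, and GC-rich or repetitive patches may drop out, but mimicking a complete deletion would require losing nearly all of a gene several kilobases long. Ordinary indica alleles are far too similar to R498 for that.

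Conversely, reads from elsewhere could cover a deleted gene. Other Nramp family members are sufficiently diverged that 150-base paired reads should map to their own loci. Intronic repeats might attract a few, raising the score modestly without approaching full coverage.

The scores should therefore form two clearly separated groups, with the ten deletion plants at or near 0% and the other 1,133 at or near 100%. Any reasonable intermediate threshold will identify the deletions correctly.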